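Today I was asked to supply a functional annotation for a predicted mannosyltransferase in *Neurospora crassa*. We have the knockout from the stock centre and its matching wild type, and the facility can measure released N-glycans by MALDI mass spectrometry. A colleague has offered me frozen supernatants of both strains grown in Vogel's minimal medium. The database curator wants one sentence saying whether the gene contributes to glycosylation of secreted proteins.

Those supernatants can only tell me what happens in Vogel's medium. If the gene is idle there, both spectra will match and I could put a false negative into a database. Och1 in *Aspergillus fumigatus* is my warning: its products are detectable in wild type grown in Sabouraud broth, but not in minimal medium.

I can't assume that the same broth suits this gene, so I'll set up fresh cultures in Vogel's, Sabouraud and one other complex medium. Foreign glycans are manageable. I'll avoid yeast extract, split each batch between the strains and submit a processed sample of each sterile broth.

I also want the knockout complemented from a constitutive promoter, although it may exaggerate natural amounts. I'll assign a signal to the gene when wild type has it, knockout and broth lack it, and the complement recovers it.

Should extra masses turn up only in the complement, I'll record an active enzyme whose natural conditions of use remain unknown. Should nothing differ anywhere, I'll examine expression and possible redundant genes before writing anything negative. Naming a linkage will need mannosidase digests too.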